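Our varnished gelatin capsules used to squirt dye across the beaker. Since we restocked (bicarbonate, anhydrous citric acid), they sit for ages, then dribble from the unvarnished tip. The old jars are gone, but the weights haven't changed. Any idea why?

Most likely your old citric acid was the monohydrate, whose crystal water helps the reaction get going. A drier mix can start slowly, so the tip softens and leaks before there's enough pressure to squirt. An old order record would confirm which you had.

Try monohydrate, using 1.09 g per gram of anhydrous, and fill on the day because the blend keeps poorly.

The new powders could also be coarser, so compare three capsules each of your current mix, a finely ground version and the monohydrate mix, timing them at the same water temperature.

If all three dribble, try fresh bicarbonate, pack the powder more loosely and check the seam for bubbles. Failing that, a smaller bare tip should hold more pressure before opening.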